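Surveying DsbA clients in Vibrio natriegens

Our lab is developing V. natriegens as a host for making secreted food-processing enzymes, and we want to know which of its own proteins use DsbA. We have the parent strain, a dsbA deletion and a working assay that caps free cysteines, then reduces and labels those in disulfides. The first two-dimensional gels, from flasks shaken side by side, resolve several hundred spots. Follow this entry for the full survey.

The most important step is to grow both strains with little oxygen. In aerated E. coli, some DsbA substrates form disulfides without the enzyme, probably by air oxidation, so even perfectly matched flasks understate dependence. The evidence is narrow, and you should check whether it carries over by comparing both conditions below.

1. **Fill 15 mL screw-cap tubes completely and seal them after inoculation.** Use buffered glucose medium with the salt this species needs, and incubate both strains without shaking. The cells consume the dissolved oxygen, and there is no headspace to replenish it.
2. **Start thinly.** Most protein should be made after oxygen falls. An OD600 of 0.01–0.02 is an untested first choice.
3. **Run a shaken pair in parallel.** Sealing also changes metabolism, so each mutant culture needs a parent grown the same way.
4. **Monitor spare tubes.** Opening harvest tubes admits air. Collect at OD600 0.4, or sooner if growth levels off.
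5. **Quench immediately.** Add 1.8 mL of culture to 200 µL of ice-cold 100% (w/v) TCA and leave it on ice for at least 20 minutes. Acid preserves the thiol state. Then block, reduce, label and run gels.
6. **Normalize label and stain to abundant, unaffected cytoplasmic proteins.** EF-Tu, GapA and GroEL are sensible choices. Using total label would shrink real differences.
7. **Divide the parent's label-to-protein ratio by the mutant's within each condition.** Shortlist reproducible values of at least 1.5, then look for envelope localization and conserved cysteine pairs. Inspect missing spots too, because unoxidized clients may be degraded.
8. **Check a control.** Process an E. coli wild-type and dsbA pair too. Its mutant OmpA should lose much more label in tubes than in flasks. Otherwise, suspect bubbles, oxidants in the medium or handling.

Report the growth condition with every hit, since a client found in sealed tubes may manage without DsbA in air.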